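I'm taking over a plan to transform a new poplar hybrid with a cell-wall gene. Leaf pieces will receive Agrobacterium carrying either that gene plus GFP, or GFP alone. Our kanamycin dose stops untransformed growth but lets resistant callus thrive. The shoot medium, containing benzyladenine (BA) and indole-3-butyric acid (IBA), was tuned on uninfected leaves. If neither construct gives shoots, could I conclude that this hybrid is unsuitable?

Excessive kanamycin is the obvious worry, but resistant tissue grows well at this dose, so it isn't my first suspect. Less visible is that both arms inherit a choice made on material that underwent neither treatment. A control can't expose a bad assumption that it shares. If infected, selected poplar cells want different hormones, both arms will fail, and I'll wrongly blame the hybrid.

For poplar that's conjecture. There is an unexplained precedent in a grape cultivar, where adjusting IBA fails but indole-3-acetic acid (IAA) permits transgenic shoots, seemingly best at 0.4 mg/L with 2.5 mg/L BA.

I'll therefore use the GFP-only strain to reselect the medium under kanamycin. Each auxin gets five evenly spaced doses from 0.1 to 0.5 mg/L, at BA levels around ours. About 150 explants per candidate will stay on their assigned hormones from preculture to shoot formation, and I'll judge the hybrid by its best yield of independent fluorescent shoots.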